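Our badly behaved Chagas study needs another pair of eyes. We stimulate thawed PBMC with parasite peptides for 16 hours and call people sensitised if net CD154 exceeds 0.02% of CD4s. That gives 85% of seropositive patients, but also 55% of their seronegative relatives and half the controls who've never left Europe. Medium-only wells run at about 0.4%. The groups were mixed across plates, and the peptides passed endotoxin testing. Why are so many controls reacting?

Most of those controls probably aren't reacting. Overnight CD154 alone can have high non-specific background, and your cutoff sits inside its noise. With 100,000 CD4s per well, 0.4% is 400 events, and counting error alone gives the difference between two wells a standard deviation of nearly 0.03%. Add ordinary well variation and many true negatives will pass 0.02%. Some of your patient positives are therefore doubtful too.

To check, apply your rule to duplicate medium wells, if you have them, and plot the Europeans' net values, keeping the negatives. Scatter around zero means noise. An upward shift suggests unmatched DMSO, non-specific activation or cross-reactive peptides, so match the solvent first, then test subpools in repeat responders and drop the offenders.

Reanalyse with a provisional cutoff based on the Europeans, such as their mean net response plus three standard deviations, also requiring twice background. Validate it in fresh controls, and expect the 85% to fall. Only then ask whether the relatives differ.

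Before calling anyone sensitised, stain for CD4s making IFN-γ, TNF or IL-2, which usually have lower background. Require three times background and a significant one-sided Fisher's exact test on the counts (false discovery rate 0.01), accepting that you'll miss weak responses. CD154's specificity varies between labs, so check which readout better separates patients from Europeans.

For the next run, rest the thawed cells for several hours, compare serum lots, omit any anti-CD28, and gate CD154 with CD69 or, preferably, TNF, aiming for background below 0.05%. Use duplicates with about 200,000 CD4s each. If patients still overlap with controls, try T. cruzi lysate or an IFN-γ ELISpot.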